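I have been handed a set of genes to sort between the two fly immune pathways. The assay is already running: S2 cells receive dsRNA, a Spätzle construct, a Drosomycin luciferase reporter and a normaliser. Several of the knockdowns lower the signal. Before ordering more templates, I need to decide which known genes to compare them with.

Spätzle-induced Drosomycin activity in these cells can require both Dorsal and Relish without needing upstream Imd components. So I cannot use Relish as a negative control, or call a gene an Imd component because its knockdown resembles Relish's. I will test membership upstream, expecting MyD88 silencing to remove induction and Imd or Kenny silencing to spare it. Those last two dsRNAs must also prove themselves by suppressing an Attacin A reporter stimulated with heat-killed E. coli. Findings vary among labs, so I will first run all five knockdowns in our stock.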